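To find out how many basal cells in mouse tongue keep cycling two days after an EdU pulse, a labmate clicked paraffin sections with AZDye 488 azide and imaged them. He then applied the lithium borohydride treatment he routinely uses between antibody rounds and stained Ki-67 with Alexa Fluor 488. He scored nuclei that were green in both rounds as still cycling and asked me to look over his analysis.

Restain Ki-67 in a separate channel on an adjacent section, leaving green to EdU. Unlike Alexa Fluor 488 on antibodies, clicked AZDye 488 survives repeated borohydride treatments, so labeled nuclei will look Ki-67-positive whether or not they contain the protein. His present count cannot distinguish continued cycling from exit.

If Ki-67 has to be green, he should image it first, bleach it, confirm that it has vanished, and then click, since earlier borohydride does not harm the reaction. He can see the carryover himself by imaging a clicked, bleached section before restaining.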